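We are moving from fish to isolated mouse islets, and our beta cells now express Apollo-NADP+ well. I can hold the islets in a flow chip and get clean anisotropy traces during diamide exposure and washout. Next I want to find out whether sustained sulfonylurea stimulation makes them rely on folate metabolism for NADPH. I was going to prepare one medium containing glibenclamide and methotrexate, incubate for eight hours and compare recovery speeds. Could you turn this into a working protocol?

Give the islets the whole period of glibenclamide, but hold methotrexate back until one hour before imaging, and make the recovery plateau your main readout. Stress appears to expand the NADP+ pool while recruiting folate cycling to reduce it. A late block strands that extra NADP+ in its oxidised form. A continuous block may also inhibit NAD kinase, so the extra never appears and the islets look unaffected. A shorter stress may not allow the adaptation to develop.

1. Pilot the conditions. Start from the zebrafish settings of 20 µM glibenclamide for eight hours and 50 µM methotrexate for the last hour. Doses and timing must be re-established for islets. Use the pilot to estimate the deficit and choose your sample size.
2. Divide each preparation into stressed islets receiving vehicle, late methotrexate or eight-hour methotrexate, with matching unstressed controls. Add a stressed group given 200 µM UK5099 for the final hour, which should slow recovery by blocking pyruvate cycling. Stagger the starts to preserve both intervals.
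3. Record five minutes of baseline, five minutes in 10 mM diamide and ten minutes of washout. Check that oxidation levels off and unstressed islets recover within about five minutes, adjusting the pulse if needed.
4. Fit the phases separately with a free recovery endpoint. With r as anisotropy, plateau shift is r(20 min) − r(5 min). Half-time is the time to half of each islet's own recovery.
5. Compare absolute baselines and the depth and speed of the diamide drop, since unequal drops may mean unequal delivery. An unresponsive sensor variant should stay flat.

If islets behave like fish, late methotrexate will lower the plateau only under stress, with a similar half-time, and continuous treatment will remove the deficit. The evidence is pharmacological, so try LY345899 as a second inhibitor and measure NADP pools before crediting NAD kinase.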